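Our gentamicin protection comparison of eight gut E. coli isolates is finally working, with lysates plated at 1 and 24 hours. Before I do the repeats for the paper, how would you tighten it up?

Keep the working protocol and add a few controls before fixing it for the repeats. Most importantly, check each isolate's gentamicin MIC and confirm that your killing step clears it in cell-free medium. Plate the last wash too. A typical regimen is 100 µg/ml for an hour followed by 10 to 20 µg/ml, since sustained high doses can reach intracellular bacteria. Check once that all eight tolerate your lysis detergent.

Next, measure host cell survival at 24 hours in parallel wells, by nuclear counts or LDH release, because a cytotoxic isolate exposes itself to gentamicin and looks like a poor survivor. If loss is substantial, lower the MOI. An extra sample at 4 to 6 hours helps reveal early growth followed by collapse.

In macrophages, live bacteria can escape even when bulk viability looks normal. Two hours before the later harvests, wash twice and add antibiotic-free medium, then plate both supernatant and lysate. Shorten the window if timed plating of cell-free supernatant shows growth. High release means that low counts needn't reflect killing.

Grow the inocula identically and plate them every time. Report 1-hour CFU relative to inoculum as uptake, and 24-hour relative to 1-hour CFU as intracellular retention, with the released fraction alongside. Run all eight together in triplicate on at least three, preferably four or five, separate days, with K-12 and a known persister such as LF82 if available. Analyse log ratios with day as a block, treating each day as one replicate and correcting for multiple comparisons.

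Stagger the infections so that timings match, and plate three dilutions so that a surprising isolate doesn't cost you a repeat.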